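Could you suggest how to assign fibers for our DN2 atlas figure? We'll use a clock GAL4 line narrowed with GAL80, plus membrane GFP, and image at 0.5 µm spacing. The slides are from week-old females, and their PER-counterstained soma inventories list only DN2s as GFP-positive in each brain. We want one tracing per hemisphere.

Narrowing a pattern by repression always raises the question of how much activity survives, since a remainder can light up whole cells. With Clk206-GAL4 and cry-GAL80, for instance, s-LNvs and DN1as keep their label and lend the DN2s false branches.

For that to mislead you, other neurons must contain your reporter. Your inventories show that they don't, in the very brains you will trace.

A parent cell type can come off the candidate list once its silencing has been observed, and you have met that condition. Start at each DN2 soma, follow the continuous GFP signal through the stack, and assign those branches to DN2s. No exclusion of neighboring arbors is necessary.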